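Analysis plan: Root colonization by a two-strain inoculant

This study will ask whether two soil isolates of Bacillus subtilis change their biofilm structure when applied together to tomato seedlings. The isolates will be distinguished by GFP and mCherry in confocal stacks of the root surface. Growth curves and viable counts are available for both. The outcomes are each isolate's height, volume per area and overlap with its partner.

Before assigning colors, we will build both isolates with both reporters and image each strain alone beside its unlabeled parent, using a common counterstain, three independent experiments and five sites per sample. A construct can aggregate one isolate while sparing another, and matching growth or biomass cannot exclude this. Because the evidence is limited and comes from another species, we will check directly. Strains consistently differing from their parent in form, coverage, aggregate size or thickness beyond replicate variation will be excluded. Only passing strains will be mixed, in both color assignments if all four qualify.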